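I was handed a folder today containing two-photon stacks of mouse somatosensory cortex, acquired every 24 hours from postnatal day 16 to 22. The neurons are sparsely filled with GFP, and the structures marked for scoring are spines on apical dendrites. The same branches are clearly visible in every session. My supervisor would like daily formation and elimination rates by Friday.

Young cortex and a one-day interval make me ask whether these objects keep their addresses. Had they been synaptophysin puncta, I would worry. Developing presynaptic puncta, even big ones, can travel, split and merge within minutes, and each relocation would add a false loss and a false gain, probably most often in the youngest mice. I would then take only net density from daily images and use fast movies for tracking.

These are spines, though. A spine can change shape, but its base stays attached at essentially the same place on its dendrite. Position is a sound guide to identity, so ordinary day-to-day matching is appropriate.

I will align each segment by its branch points, compare consecutive stacks in 3D, and mark every spine as persistent, gained or lost under the same criteria throughout. Formation will be 100 × gained/previous day's total, and elimination will be 100 × lost/previous day's total. I will summarize both by mouse and send the rates as requested.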